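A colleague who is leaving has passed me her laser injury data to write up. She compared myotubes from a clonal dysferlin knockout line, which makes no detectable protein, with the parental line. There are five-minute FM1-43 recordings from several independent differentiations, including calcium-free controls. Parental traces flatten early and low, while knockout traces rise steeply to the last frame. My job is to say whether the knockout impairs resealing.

What catches my eye is that this is a clonal null, so there is no residual dysferlin to differ from one myotube to the next. The curves fall into two clear shapes as well.

I would be warier with an incomplete knockdown, where uneven leftovers are the likely reason that up to about half the traces can defy classification. There I would record grid positions and count which wounded cells had vanished an hour on. For an annexin hairpin, I would also start differentiation before transducing, to protect fusion. Reports on that approach are mixed, and I would have to validate it in our cells.

Here the ordinary analysis will do. I will draw boundaries from the parental cells with and without calcium, plot every trace to make sure that averaging has hidden no middle group, and calculate the proportion unrepaired for each differentiation. Then I will compare the lines, treating differentiations as the replicates. I see no reason to repeat her experiments with a later endpoint.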